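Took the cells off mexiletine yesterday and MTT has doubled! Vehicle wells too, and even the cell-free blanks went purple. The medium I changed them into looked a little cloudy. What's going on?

Your medium is probably contaminated. Bacteria and yeast reduce MTT, which would explain both the cloudiness and the purple blanks. This run can't tell you anything about mexiletine withdrawal.

Check the medium under high-power phase contrast and incubate an aliquot overnight at 37°C. Meanwhile, test suspect and fresh medium with old and fresh MTT, without cells. Purple that follows the medium implicates that bottle, while purple that follows the old MTT means the stock needs replacing. If nothing grows, look for precipitate and reducing additives such as ascorbate.

Discard the cloudy bottle and cultures fed from it, clean the incubator and water bath, and check shared supplements. Repeat with unexposed or freshly thawed cells, including continued-drug, washout, vehicle and blank wells. Add a cell count, since MTT also reflects metabolism.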